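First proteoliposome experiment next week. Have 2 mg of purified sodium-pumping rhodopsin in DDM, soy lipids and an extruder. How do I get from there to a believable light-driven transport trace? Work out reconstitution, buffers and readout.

I'd reconstitute with Bio-Beads and measure CCCP-enhanced alkalinization with a pH electrode, starting with 0.5 mg protein.

- Hydrate 15 mg dried lipid at 10 mg/mL in 100 mM KCl, 10 mM HEPES-KOH, pH 7.5. Extrude 21 times through 200 nm pores.
- Add DDM until turbidity starts falling, then protein. After 30 minutes, add three 150 mg portions of washed Bio-Beads two hours apart, leaving the last overnight at 4 °C in darkness.
- Split, pellet at 150,000 g for an hour, and wash into unbuffered 100 mM NaCl or KCl. Freeze-thaw and re-extrude to exchange the interior.
- Apply green light for two minutes, shielding the electrode, then repeat with 10 µM CCCP.

Look for a sodium-dependent signal that CCCP enhances and protein-free liposomes lack. Inverted insertion reverses its sign. If it's weak, try entrapped pyranine. A small CCCP-resistant signal in KCl could be weak potassium pumping. Evidence for that is mixed, so check against nontransported N-methyl-D-glucamine (NMDG) chloride with the same residual sodium.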